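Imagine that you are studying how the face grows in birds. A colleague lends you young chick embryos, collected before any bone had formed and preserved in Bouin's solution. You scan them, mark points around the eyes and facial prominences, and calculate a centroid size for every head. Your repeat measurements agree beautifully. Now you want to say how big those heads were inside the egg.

What you have measured so precisely is shrunken tissue. In embryonic mouse heads, Bouin's can cost about a quarter of linear size, beyond the 10–20% people tend to assume. You recover fresh size by dividing by the fraction remaining, roughly 0.735 for mice, which adds about 36%. For chicks, that is only a first guess, and even mouse results vary by laboratory. So open some fresh eggs, photograph the embryos submerged, process them identically, and photograph them again in the same pose. Processed mean centroid size over fresh mean is your divisor.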